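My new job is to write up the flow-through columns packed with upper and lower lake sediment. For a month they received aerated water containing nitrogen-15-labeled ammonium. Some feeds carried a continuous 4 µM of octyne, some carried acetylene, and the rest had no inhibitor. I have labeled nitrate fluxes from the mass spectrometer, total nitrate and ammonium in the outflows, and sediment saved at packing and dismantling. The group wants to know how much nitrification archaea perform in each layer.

It is tempting to call the octyne columns' flux archaeal, but the label cannot tell me who oxidized the ammonium. Nor does continuous delivery prove inhibition, since sediment bacteria can keep working under replenished octyne. That evidence is indirect and the cause is unknown, so I need to check our own material.

I will compare bacterial amoA at packing and dismantling in all treatments, and count archaeal amoA alongside it. A bacterial increase in octyne columns that exported nitrate would indicate escape, provided their growth depends on ammonia oxidation.

With stable populations and unaffected archaea, the archaeal share would be (R − f)/(1 − f), where R is the octyne-to-control rate ratio and f is the fraction of bacterial activity left. Taking R as the answer silently sets f to zero in both layers.

If bacteria grew, I will instead fit a two-group growth model, including inflow and outflow, to nitrate and gene counts across treatments. Each layer gets its own f, and the shares come from integrated uninhibited rates. Meanwhile, my draft will say "octyne-resistant flux, possibly partly bacterial."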